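An immunologist trained on blood would take helper T cells bearing both CD25 and CD127 to be conventional cells. In breast tumours, however, such cells can resemble regulatory T cells, possibly because they are converting, and the blood rule misfiles them. Rules for naming cells do not automatically travel between settings, which matters for histology requests like this one.

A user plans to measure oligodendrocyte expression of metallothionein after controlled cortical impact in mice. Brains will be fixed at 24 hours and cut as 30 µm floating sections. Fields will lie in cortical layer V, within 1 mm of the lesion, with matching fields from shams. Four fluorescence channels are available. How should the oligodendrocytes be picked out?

Whatever rule is chosen will be carried from intact tissue into damaged tissue, where additional cells may satisfy it. The customary rule, CC1 positivity, is our equivalent of the blood gate. Should neurons meet it, their metallothionein would be reported as oligodendroglial.

There is specific reason for suspicion. In mouse spinal cord, nearby grey matter neurons can become CC1-positive a day after contusion, although CC1 performs normally in sham grey matter and injured white matter. Whether cortex does this needs testing.

We recommend using your channels for CC1, SOX10, NeuN and metallothionein. Pilot the panel on injured as well as sham brains, where neuronal labelling should appear as extra overlap between CC1 and NeuN after injury. Damaged neurons can lose NeuN, so define oligodendrocytes positively, by CC1 around a SOX10-positive nucleus.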